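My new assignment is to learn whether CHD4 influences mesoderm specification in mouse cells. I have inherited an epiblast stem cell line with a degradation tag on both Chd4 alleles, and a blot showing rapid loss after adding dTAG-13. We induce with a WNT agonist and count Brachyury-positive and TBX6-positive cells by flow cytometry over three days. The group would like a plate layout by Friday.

It would be convenient to mix the degrader into the induction medium. But cells would then receive the WNT signal while CHD4 was still disappearing, and the chromatin it had arranged might persist longer. Normal differentiation would tell me little about the earliest decision.

My main comparison will therefore be degrader against vehicle from 24 hours before induction, refreshed daily until harvest. Spare wells at induction will show whether CHD4 is absent, OCT4 is retained and the cells are healthy. That addresses my worry about disturbing the starting state.

Next I need two separate series. In one, dosing starts at 0, 24 or 48 hours and runs to the end. In the other, it starts at −24 hours and stops at 0, 24 or 48 hours. I must blot for recovery, since removing compound may not promptly restore protein. I will keep the shortest exposure that matches continuous treatment.

I am borrowing the one-day lead from BRG1 in human neural induction, so it is only a first guess. I will add −48 and −12 hour starts to check it.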